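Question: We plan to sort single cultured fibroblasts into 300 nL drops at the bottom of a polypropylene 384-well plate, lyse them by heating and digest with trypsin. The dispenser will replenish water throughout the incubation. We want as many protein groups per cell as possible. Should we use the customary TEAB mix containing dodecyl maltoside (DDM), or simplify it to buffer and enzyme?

Best answer: Drying out is the obvious fear at 300 nL, but your dispenser takes care of that.

The real issue is whether a customary additive still has a job, since one that prevents losses on one surface may be only a burden on another. With fixed tissue in microlitre droplets hanging from Teflon, DDM can lower identifications. The reason is unknown and labs disagree, so check it if you ever adopt that format.

Your drops, however, are nanolitre volumes resting on ordinary plastic. A single cell supplies so little protein that the wall can take a substantial share, which is exactly the loss DDM is there to limit. It helps to lyse the cell, too. Use the customary mix at your protocol's usual concentration, and dispense it before sorting so that each cell lands in it.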